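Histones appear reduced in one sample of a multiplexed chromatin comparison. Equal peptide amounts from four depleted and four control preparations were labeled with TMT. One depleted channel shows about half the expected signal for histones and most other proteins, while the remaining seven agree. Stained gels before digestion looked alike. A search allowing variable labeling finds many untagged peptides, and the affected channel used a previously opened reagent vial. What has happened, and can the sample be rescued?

That channel almost certainly labeled incompletely because the reagent in the opened vial had hydrolyzed. TMT esters are moisture sensitive, and untagged peptides give no reporter signal, so nearly every protein looks low. With matching gels and seven agreeing channels, there is no reason to infer histone loss.

To confirm, run a little of that sample alone, if any remains unpooled, and search with TMT variable on lysines and peptide N termini. Good labeling exceeds about 98%. Check its pH too, because residual acid is the other common cause, and Tris or ammonium salts also compete for reagent. If it proves fully labeled, suspect peptide loss or a pooling error and adjust the mix.

Rescue depends on what you kept. Spare unlabeled digest is best, followed by spare protein to digest again. Unpooled labeled material can also be relabeled, even after quenching. Desalt it to remove hydroxylamine, dry it, and dissolve it in 100 mM HEPES at pH 8.5. Add fresh reagent of the same channel in anhydrous acetonitrile, at four to eight times the peptide mass, for an hour at room temperature. Verify labeling before quenching with about 0.3% hydroxylamine for 15 minutes, then run a small test mix to balance the channels.

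If only the pool remains, do not relabel it, since the new tag would also reach free amines from the other samples. I would drop that channel and analyze three depleted samples against four controls with a moderated test such as limma. Scaling it up is unreliable because peptides label unevenly, particularly the lysine-rich ones from histones. Report the exclusion and its technical reason, and check whether including the normalized channel changes your conclusions.

In future, let vials reach room temperature before opening, store leftover reagent as dried aliquots with desiccant in the freezer, and hold back some of each digest until the labeling check passes.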